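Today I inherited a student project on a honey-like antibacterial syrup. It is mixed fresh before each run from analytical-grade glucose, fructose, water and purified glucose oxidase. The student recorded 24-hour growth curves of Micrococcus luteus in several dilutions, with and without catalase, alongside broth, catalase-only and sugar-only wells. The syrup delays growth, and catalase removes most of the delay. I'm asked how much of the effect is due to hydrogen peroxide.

With manuka I'd need matched methylglyoxal controls, because catalase can weaken that compound's inhibition too and inflate the peroxide estimate. This syrup is just fresh sugars, water and enzyme, so it has no meaningful methylglyoxal, and ordinary subtraction applies.

I'll time each well to 10% of the untreated maximum blank-corrected OD and subtract the time for broth with the same catalase treatment, giving the delay, D. Leaving out wells that never cross, I'll report the peroxide share at each dilution as [D(syrup) − D(syrup + catalase)]/D(syrup).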